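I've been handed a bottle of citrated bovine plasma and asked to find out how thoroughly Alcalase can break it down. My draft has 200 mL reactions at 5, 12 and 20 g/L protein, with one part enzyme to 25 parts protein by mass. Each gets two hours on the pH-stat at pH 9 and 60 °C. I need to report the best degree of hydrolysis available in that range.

I was going to call the 5 g/L result our best case, but that would be wrong. Even that dilute, untreated plasma manages only around two thirds of the hydrolysis it gives once dialysed. Dialysis brings all my loadings to just under 20%. So the bottle's contents go into 14 kDa cellulose tubing first, against distilled water, with changes until conductivity is under 1 µS/cm. Afterwards I'll assay protein again and redo both my dilution table and my enzyme amounts from that number. I'll set up the tubing today.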